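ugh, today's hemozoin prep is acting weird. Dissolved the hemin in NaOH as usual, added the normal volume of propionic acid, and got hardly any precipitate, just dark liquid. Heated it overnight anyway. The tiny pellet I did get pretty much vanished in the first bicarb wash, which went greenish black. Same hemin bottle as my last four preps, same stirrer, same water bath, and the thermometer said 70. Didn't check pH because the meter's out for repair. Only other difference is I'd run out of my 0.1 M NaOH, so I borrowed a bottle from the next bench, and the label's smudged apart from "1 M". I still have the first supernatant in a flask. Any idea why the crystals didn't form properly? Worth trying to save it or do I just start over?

That borrowed NaOH was very likely 1 M. Ten times the base would leave your usual acid unable to bring the pH low enough, so most of the heme stayed dissolved. Bicarbonate dissolves uncrystallized heme but leaves β-hematin, which explains the vanishing pellet and greenish black wash.

It's worth one rescue attempt, since most of your hemin should still be in that flask.

1. Check the supernatant with pH strips, diluting a drop in water if the color interferes. A reading well above 5 supports this explanation.
2. Add propionic acid gradually with stirring, in the hood, until the pH is about 4 to 4.5. Expect to need much more than usual because you've made a propionate buffer. A heavy dark precipitate should appear.
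3. Heat at 70 °C overnight again, then wash as usual. A pellet that survives bicarbonate is encouraging, and FTIR bands near 1660 and 1210 cm⁻¹ confirm it.

To check the bottle, titrate 1 mL with 0.1 M HCl and an indicator. It will take about 10 mL if it's 1 M and 1 mL if it's 0.1 M.

Start over with fresh 0.1 M NaOH if the pellet dissolves again, or if this batch must match your last four, since the extra salt and heating may change crystal size.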